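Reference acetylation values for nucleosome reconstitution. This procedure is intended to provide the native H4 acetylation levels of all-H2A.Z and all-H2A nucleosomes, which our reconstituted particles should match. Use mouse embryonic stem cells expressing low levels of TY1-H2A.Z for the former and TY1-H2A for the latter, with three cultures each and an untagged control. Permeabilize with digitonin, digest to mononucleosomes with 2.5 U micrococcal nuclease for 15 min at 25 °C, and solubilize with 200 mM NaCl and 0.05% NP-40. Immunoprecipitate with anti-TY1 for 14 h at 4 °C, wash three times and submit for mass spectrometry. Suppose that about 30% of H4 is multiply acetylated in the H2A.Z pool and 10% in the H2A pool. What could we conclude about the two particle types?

Let's draw a nucleosome with its two H2A-type positions. One tagged copy is enough for capture, so the antibody tells us nothing about the other position. With low expression, that partner will usually be endogenous, and mouse cells readily form mixed H2A.Z/H2A nucleosomes.

We might hope that this cancels because both pools use the same tag and procedure. But H2A.Z makes up roughly a tenth or less of H2A-type histone. Tagged H2A will therefore seldom sit opposite H2A.Z, whereas tagged H2A.Z will often sit opposite H2A, plausibly in half or more of its particles. Only the H2A pool approximates the particle we intend to build.

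How much could that matter? Suppose half the H2A.Z pool is mixed. If mixed particles have 10% multiply acetylated H4, pure H2A.Z particles must have 50% to give our average of 30%. If mixed particles have 20%, we get 40%, and only if one H2A.Z copy is equivalent to two do we get 30%. That range is too wide for a reference value.

We also have no deacetylase inhibitor listed for digestion or the 14 h capture. Cold slows losses, but they could still lower both figures, and unequally if the pools carry different enzymes. Even equal proportional losses would spoil absolute targets, so we should include butyrate or trichostatin A throughout.

We can conclude that, as recovered, nucleosomes containing at least one H2A.Z have about three times the proportion of multiply acetylated H4. The 10% is a reasonable approximation for all-H2A particles if acetylation was preserved, but we cannot assign 30% to all-H2A.Z particles, whose value is probably higher if acetylation tracks copy number. To obtain it, we should purify verified mononucleosomes sequentially through two differently tagged H2A.Z copies, or deplete the H2A-containing particles, and confirm by mass spectrometry that canonical H2A is essentially absent.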